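The size of a pool depends on its losses as much as on its gains. A metabolite that mediates a drug's action, for example, may dwindle inside treated cells, possibly through export into the medium. A search confined to compounds that accumulate then overlooks the very one that matters.

Slow loss misleads in reverse. Newly divided astrocytes in mouse cortex lie side by side, but such pairs remain common after division has almost ended. They separate more slowly with age, and some probably never part. In neither case does abundance reveal production.

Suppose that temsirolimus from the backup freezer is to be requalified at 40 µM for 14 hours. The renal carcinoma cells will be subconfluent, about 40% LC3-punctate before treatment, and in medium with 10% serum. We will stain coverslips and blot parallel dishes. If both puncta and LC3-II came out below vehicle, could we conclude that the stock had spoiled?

Autophagosomes correspond to the metabolite and the cell pairs, and lysosomal destruction to export and separation. Because the drug can hasten that destruction, expect the metabolite's kind of error, in which activity looks like failure. Discarding the stock could waste good material.

In cells with high basal flux, active inhibitor can deplete LC3 within hours. A fall alone could also mean reduced formation or cell loss, so decide as follows.

1. Establish the direction and limits from at least three independent runs of trusted drug, at the same dose, time and density.
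2. Test both stocks and vehicle, with and without 40 µM chloroquine. Monitor viability.
3. Void the run if the reference fails or chloroquine alone causes no accumulation.
4. Where the reference lowers LC3, keep the backup stock if both readouts fall within the reference range, drug alone removes phospho-S6, and chloroquine prevents the LC3 fall.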